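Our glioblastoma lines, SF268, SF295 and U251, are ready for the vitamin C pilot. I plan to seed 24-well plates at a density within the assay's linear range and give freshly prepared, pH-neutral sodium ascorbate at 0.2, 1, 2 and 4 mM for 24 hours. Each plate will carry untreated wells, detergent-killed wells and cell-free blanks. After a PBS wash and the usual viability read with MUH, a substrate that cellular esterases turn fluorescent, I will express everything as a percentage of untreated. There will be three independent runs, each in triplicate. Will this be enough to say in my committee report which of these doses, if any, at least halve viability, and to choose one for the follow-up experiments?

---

Ascorbate is a reducing agent, so our first question is whether any left after washing could distort the readout. If a tenth of the top dose remained, we would have 0.4 mM, which could matter with a tetrazolium or resazurin assay. MUH becomes fluorescent through ester hydrolysis, however, so reduction does not generate the signal. The product's fluorescence depends on pH, but a small residue of neutralized ascorbate should barely shift that.

Dead cells can retain some esterase activity, which might make killing look weaker. If they kept a tenth of their signal, a well with 50% survival would read 55%. Washing removes released enzyme and detached cells, shrinking that error, and the detergent wells show the assay's floor. Washing may also remove a few living cells, but proportional losses cancel against untreated wells. These effects would only change the call for a dose sitting very near the threshold.

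Ascorbate kills largely through hydrogen peroxide formed in the medium, so its potency depends on cell density and on scavengers such as pyruvate. That limits comparisons with other culture systems, but we are choosing a dose for our own lines under our own conditions, and fresh preparation keeps the starting dose consistent. A lower signal could reflect both slower growth and death, and both fall within the usual meaning of viability relative to untreated cells.

Finally, four doses would define a precise midpoint poorly, but we only need to know which tested doses reach it. If the standard deviation between runs were ten percentage points, three runs would give a standard error near six. That would distinguish strong effects from weak ones, with any borderline dose evident from the spread. Finding that none halves viability would also answer the question.

None of these concerns is likely to undermine the pilot. We can be reasonably confident that it will support both the committee statement and the choice of a follow-up dose, so we should go ahead as planned.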